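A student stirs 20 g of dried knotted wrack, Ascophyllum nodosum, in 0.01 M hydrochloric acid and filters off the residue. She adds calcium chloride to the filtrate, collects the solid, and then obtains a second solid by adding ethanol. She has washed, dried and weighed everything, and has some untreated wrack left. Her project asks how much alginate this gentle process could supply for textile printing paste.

**1. How does the first solid arise, and what does its weight tell her?**

Very dilute acid releases fucoidan but little alginate, much of which probably stays bound to calcium in the cell walls. Added calcium still produces a pellet, because it also brings down other material. That pellet can hold more fucose, the marker for fucoidan, than mannuronic acid from alginate. Its weight may overstate alginate severalfold, possibly tenfold or more. For now, she can report only "CaCl₂-precipitated solids, alginate content undetermined".

**2. How should she find the alginate yield?**

She should hydrolyse weighed portions of the wrack, residue and both solids in 72% sulfuric acid at 30 °C for one hour, then in 4% acid at 121 °C for one hour. A known alginate treated alongside them shows what proportion of the uronic acids is recovered. She then measures mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, and determines ash on separate portions.

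She divides each uronic acid mass fraction by its recovery, adds the two, and multiplies by 0.907 to convert free acids to polymer. This gives the alginate fraction:

Yield (%) = 100 × dry pellet mass × alginate fraction ÷ dry seaweed mass.

Her report should specify that the denominator is raw wrack.

**3. What should she check before naming her products?**

Alginate can remain dissolved after calcium addition, so she must calculate it for the ethanol solid too and name each product by its sugars. For every sugar, the two solids together should contain no more than was released: starting mass × starting fraction − residue mass × residue fraction.

She cannot borrow a correction factor. Evidence on the size of the overstatement is thin, and retained salt, uncounted guluronate and hydrolysis losses can exaggerate it. Analysing her own washed solids addresses all three.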